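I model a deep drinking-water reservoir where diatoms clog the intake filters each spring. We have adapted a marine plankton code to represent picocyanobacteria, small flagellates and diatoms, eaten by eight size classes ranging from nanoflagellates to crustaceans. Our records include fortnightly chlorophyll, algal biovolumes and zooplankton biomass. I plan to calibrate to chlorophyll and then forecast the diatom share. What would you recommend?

Calibrate to the algal groups, and settle low-food grazing first. A code that gives nanoflagellates and crustaceans the same refuge setting can match chlorophyll while filling the water with picocyanobacteria. The likely cause is excessive shelter for the strongest nutrient competitors, and your forecast would then miss the diatoms.

For each of the eight classes, calculate the following:

- The threshold is T = 0.012·V^0.27 mmol C/m³, for grazer volume V in µm³.
- The food supply F is all prey carbon, weighted by size preference.
- The surplus is X = max(F − T, 0).
- Specific intake, split among prey, is gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax is maximum intake, k is half-saturation and Λ = 1 m³/mmol C.

This relationship rests on limited marine modeling, so treat it as a hypothesis in fresh water. Run it alongside a coefficient of 0.025 and a constant threshold, with everything else equal. Convert your records to carbon, and keep the version that best captures group biomass, spring succession and the ratio of grazers to algae.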